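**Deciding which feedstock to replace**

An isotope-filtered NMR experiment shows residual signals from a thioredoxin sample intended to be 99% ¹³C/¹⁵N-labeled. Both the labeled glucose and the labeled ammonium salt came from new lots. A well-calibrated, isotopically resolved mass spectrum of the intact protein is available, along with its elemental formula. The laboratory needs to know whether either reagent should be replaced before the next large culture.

**Likely trap.** The usual approach is to fit both enrichments by editing the abundances in MATLAB's isotopicdist, but near complete labeling this can displace protein peaks by upwards of 15 ppm. Loosening the matching tolerance lets a carbon deficit pass for a nitrogen deficit, so you may blame the wrong reagent.

**Check.** The displacement is sparsely documented, so test your installation and apply no fixed correction. A simulation at 100% should fall well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

**Remedy.** Generate patterns with a direct centroid calculator such as emass, checked the same way. Search both abundances down to steps of 0.1 percentage point. Scale observed and simulated maxima to 100, pair peaks within 1 ppm, and give unmatched simulated peaks zero observed intensity. Minimize the root-mean-square intensity difference.

**Decision.** Look for a compact minimum below about 10, away from the grid edges. If one element falls short of specification, investigate its feedstock and any unlabeled sources of that element.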